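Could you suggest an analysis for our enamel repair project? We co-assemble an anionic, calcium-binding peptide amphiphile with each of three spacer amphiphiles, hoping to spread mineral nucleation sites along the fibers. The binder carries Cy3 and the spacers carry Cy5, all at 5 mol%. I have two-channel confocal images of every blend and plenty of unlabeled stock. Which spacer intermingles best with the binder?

The customary analysis ranks blends by mean cross-correlation, trusting a shared labeling scheme to cancel dye effects. But the dyes may disturb each monomer differently, so reversing them can change both the mean and the distribution. Evidence comes from a few cationic amphiphiles, so test your anionic ones directly.

Make the Cy5 binder and three Cy3 spacers, giving eight conjugates and six co-assemblies altogether. Compute zero-shift normalized cross-correlation per fiber, keeping the assignments separate. If reversal reorders the spacers, or moves the means about as much as the blends differ, do not rank from images.

Let your unlabeled stock decide. With assembly complete, measure circular dichroism near 220 nm across binder fractions x at constant total concentration. Mixing is suggested when θmix − [xθbinder + (1 − x)θspacer] departs from zero beyond replicate error. Then dilute equimolar and pure fibers 100-fold into D2O, confirm that they survive, and follow each monomer's deuteration by mass spectrometry, which needs distinct masses. Well-mixed partners approach similar kinetics. Choose the spacer that both measurements favor.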